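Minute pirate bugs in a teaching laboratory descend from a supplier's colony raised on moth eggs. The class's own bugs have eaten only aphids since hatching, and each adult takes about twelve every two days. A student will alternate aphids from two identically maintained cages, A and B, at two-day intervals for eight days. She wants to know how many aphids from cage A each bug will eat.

**1. When does scaling by feeding time overestimate consumption?**

It does so when intervening meals are much richer, letting the predator largely wait out short periods of inferior prey.

**2. Does that apply here?**

No. Only earlier generations ate moth eggs. These bugs get equivalent aphids throughout, so their appetite should match the baseline.

**3. What should she expect?**

Two periods at twelve aphids each give about 24 from cage A, half the eight-day total. She should offer a surplus and count survivors as usual, correcting for losses in predator-free dishes.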